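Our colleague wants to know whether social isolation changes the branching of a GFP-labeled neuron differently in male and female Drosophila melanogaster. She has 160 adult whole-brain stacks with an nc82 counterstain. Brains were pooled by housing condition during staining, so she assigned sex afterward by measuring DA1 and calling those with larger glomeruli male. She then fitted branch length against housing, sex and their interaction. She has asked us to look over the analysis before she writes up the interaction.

The sex labels need redoing before the interaction can be interpreted. Sorting on glomeruli can put something like one brain in seven in the wrong group. With balanced groups and random errors, that shrinks an estimated sex difference by nearly a third. If housing affects DA1, the bias could run either way.

Her nc82 channel already holds much better evidence. Several protocerebral regions are together roughly 40% larger in males, enough for a trained eye to sex good stacks almost without error and without registration. We recommend the following.

First, she should learn the anatomy on separate brains of known sex, viewing single slices at equivalent depths. Males have a broader ring around the mushroom body peduncle, a thicker arch across the dorsal protocerebrum above the central complex, and a bulkier lateral junction where the two join. Those three deserve the first look, followed by the enlarged pars intercerebralis region at the dorsal midline. DA1 and the medial gamma lobe tips, also larger in males, are secondary. Female-enlarged regions merit little weight.

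Second, she should take a blind test on new brains of known sex from both housing conditions, since near-perfect visual scoring has support from only one laboratory. Repeated mistakes call for checking landmarks, dorsal damage and penetration. Even staining takes two to three days at 4°C in each of the primary and secondary antibodies.

Third, she should rescore all 160 stacks with the GFP channel, housing condition and old labels hidden, so that the outcome cannot influence her calls. Unreadable brains should be marked unknown. She should also confirm that the line carries nothing that alters transformer or Fruitless function, since such changes can make a chromosomal female look male.

Finally, she should refit the same model with the new labels and report the interaction, its confidence interval and the number of brains excluded.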